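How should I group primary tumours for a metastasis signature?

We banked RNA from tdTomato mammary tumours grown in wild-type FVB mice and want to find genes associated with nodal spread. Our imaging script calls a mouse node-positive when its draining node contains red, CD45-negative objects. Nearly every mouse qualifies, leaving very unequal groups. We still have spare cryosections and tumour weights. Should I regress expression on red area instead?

Rebuild the node labels before fitting either model. Your script will also detect follicular dendritic cells, which lack CD45 and collect tdTomato from the primary regardless of metastasis. A signature based on red area could therefore reflect antigen retention more than spread.

Stain spare sections from at least three separated levels with CD21/35, IgD and DAPI. Within the IgD-outlined follicles, remove reticular red signal matching bright CD21/35. Check adjacent sections with CD169 and LYVE-1, dropping macrophage puncta. Without seeing the expression data, confirm intact, nucleated, marker-negative cells with red-filled cytoplasm, taking z-stacks where they border follicles.

Reassign mice using a cutoff fixed in advance. Your continuous variable becomes 100 × summed confirmed tumour area / summed node area. Compare animals with matched primary weights, or you may simply discover genes related to tumour size.

Evidence for this artefact comes from only one mammary model. Plot your old scores against network-associated area to judge its contribution here, then run differential expression with the corrected labels.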